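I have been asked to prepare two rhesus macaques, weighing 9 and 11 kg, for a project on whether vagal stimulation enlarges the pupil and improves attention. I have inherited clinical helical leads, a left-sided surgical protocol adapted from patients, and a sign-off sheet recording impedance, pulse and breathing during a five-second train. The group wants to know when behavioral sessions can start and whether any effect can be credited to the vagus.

I can only credit the vagus if I know what is inside the cuff. In rhesus, the sympathetic trunk tends to run right beside it and may be fused with it. Our human protocol preserves the epineurium, so I could wrap both. Since that trunk also supplies the pupil dilator, I could produce our hoped-for result through the wrong nerve, with perfectly normal impedance.

My main revision is therefore surgical. I will loop and bluntly free about 3 cm of vagus, then trace the trunk from end to end of the exposure under the microscope. If it seems absent, I will suspect a merger. I will move a separate trunk away, or carefully open the common covering and ease the nerves apart with their fascicles intact. Both contacts go on before the anchor, and I will check that the trunk escapes every turn.

The five-second test also has to go, because breathing needs about 15 seconds to begin slowing. With each monkey breathing unassisted on propofol, I will run 30-second biphasic trains at 30 Hz and 100 µs per phase, leaving at least 30 quiet seconds before and afterward. Starting at 0.2 mA, I will step up until 100 × (rate − baseline) / baseline repeatedly shows breathing down by over 20%, probably around 1 mA. A nearly unchanged pulse needs no extra current. A faster one sends me back to look for sympathetic tissue, reseat and test again.

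From about two weeks, before behavioral work, I will recheck them awake with 10-second trains and nasal capnography, stopping at any discomfort. Reduced expired carbon dioxide, at roughly 0.5–1 mA, should be more dependable than rate.

The evidence is slim, so I will establish each animal's threshold myself. I will also avoid claiming purely vagal effects, because the vagus itself can carry sympathetic fibers.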